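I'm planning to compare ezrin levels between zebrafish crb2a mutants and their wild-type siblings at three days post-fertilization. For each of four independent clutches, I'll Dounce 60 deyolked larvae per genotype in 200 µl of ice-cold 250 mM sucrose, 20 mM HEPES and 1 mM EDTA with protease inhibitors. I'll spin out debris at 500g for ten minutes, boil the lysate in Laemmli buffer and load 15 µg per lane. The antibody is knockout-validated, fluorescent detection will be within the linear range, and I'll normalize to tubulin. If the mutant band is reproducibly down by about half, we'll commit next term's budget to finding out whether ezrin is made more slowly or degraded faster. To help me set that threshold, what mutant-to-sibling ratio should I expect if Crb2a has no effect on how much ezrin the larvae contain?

Your blot will measure the ezrin that stays in the 500g supernatant, so the ratio will be one only if you recover the same share from both genotypes. The validated antibody and linear detection take care of band identity and saturation, and four clutches address chance variation, but none of these tests recovery.

A detergent-free sucrose homogenate and a slow spin suit soft tissue and freely soluble proteins. Whole larvae contain tough epithelial sheets that can survive Douncing as fragments, and ezrin moves between a soluble form and an active form that links apical membrane to actin. Your buffer has nothing to dissolve those membranes, so some anchored ezrin is likely to leave with the debris. Boiling in Laemmli afterward cannot bring it back.

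That loss would cancel if it were equal, but Crb2a organizes apical membranes and helps hold epithelia together. Losing it could change both how much ezrin is anchored and how readily the tissue breaks up. If siblings yielded 80% of their ezrin and mutants 40%, you would see your twofold drop with identical totals. If the mutation instead freed ezrin, which seems at least as plausible, the ratio could exceed one or conceal a real decrease. Those figures are only illustrations, but either bias would repeat in every clutch.

Tubulin would not correct this, because microtubules largely disassemble in the cold and their subunits stay in the supernatant whatever happens to ezrin. Loading equal protein would not correct it either, since you measure that after discarding the pellet.

So I can't give you a dependable no-effect ratio for this preparation. I am confident that it need not be one, though unsure how far it would move, and a halving could send you after synthesis and degradation when only the location has changed.

I would homogenize the deyolked larvae directly in hot SDS buffer, shear the DNA, and load 15 µg of that whole lysate using a detergent-compatible protein assay. Check tubulin against a total protein stain, since abnormal retina and brain development could shift its share. With that preparation, expect a ratio near one if ezrin content is unchanged, and treat a consistent value near one half as grounds to commit the budget.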